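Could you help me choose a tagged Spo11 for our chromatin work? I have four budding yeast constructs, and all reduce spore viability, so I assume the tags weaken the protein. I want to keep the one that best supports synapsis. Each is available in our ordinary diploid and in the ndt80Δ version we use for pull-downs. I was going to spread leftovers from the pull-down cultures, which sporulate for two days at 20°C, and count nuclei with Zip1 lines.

Make the choice in your ordinary NDT80 diploids. Two days of ndt80 arrest can let a feeble Spo11 support synapsis in most nuclei, probably through continued break formation, while another variant hardly benefits. You could pick the wrong tag.

Follow each diploid at 20°C, staining spreads for the prophase marker Red1 alongside Zip1, and harvest when Red1-positive nuclei and synapsis peak. Among at least 100 Red1-positive nuclei, compare the fraction with two or more Zip1 lines. How your particular tags respond to arrest is unknown, but scoring the leftovers separately would tell you.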